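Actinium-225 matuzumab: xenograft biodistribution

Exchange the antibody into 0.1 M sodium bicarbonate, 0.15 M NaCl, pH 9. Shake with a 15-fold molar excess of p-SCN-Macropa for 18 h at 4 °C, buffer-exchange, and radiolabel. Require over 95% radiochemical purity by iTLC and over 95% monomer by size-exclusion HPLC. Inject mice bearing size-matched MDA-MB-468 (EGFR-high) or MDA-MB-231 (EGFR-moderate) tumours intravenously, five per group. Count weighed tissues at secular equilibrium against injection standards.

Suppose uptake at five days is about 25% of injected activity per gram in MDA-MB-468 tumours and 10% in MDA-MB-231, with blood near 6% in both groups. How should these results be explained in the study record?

Isothiocyanate coupling modifies lysines and could impair EGFR binding, which neither iTLC nor size-exclusion HPLC would reveal. However, a 15-fold excess typically attaches only a few chelators among roughly 80–90 lysines, so extensive inactivation is unlikely. The results also argue against it. A non-binding antibody would usually reach only a few to roughly 10% per gram in tumour, whereas MDA-MB-468 reaches 25%, about four times the blood level. A modest affinity loss remains possible but would not change the interpretation.

Differences in vascular permeability could contribute between the models, but are unlikely to produce that much retention alone. Matched tumour sizes and equal blood levels argue against size or systemic exposure as explanations, and counting at equilibrium ensures that the signal represents actinium-225.

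The record should state that the conjugate shows tumour accumulation consistent with retained EGFR targeting, with 2.5-fold greater uptake in EGFR-high MDA-MB-468 than in EGFR-moderate MDA-MB-231 and tumour-to-blood ratios of about 4.2 and 1.7. Greater receptor-mediated binding and retention is the likeliest explanation. Uptake need not scale proportionally with receptor number, and both values include passive accumulation, which forms a larger share in MDA-MB-231 and was not separately measured.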